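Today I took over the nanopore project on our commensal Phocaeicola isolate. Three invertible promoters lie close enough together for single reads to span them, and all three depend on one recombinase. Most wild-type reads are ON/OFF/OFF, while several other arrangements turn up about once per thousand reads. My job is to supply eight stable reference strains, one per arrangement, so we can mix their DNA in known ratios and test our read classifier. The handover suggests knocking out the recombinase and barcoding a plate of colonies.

The reads already tell me what that plate would hold: mostly ON/OFF/OFF. A knockout preserves the arrangement of the cell in which it arose. For 95% odds of catching an arrangement at frequency p, I need ln(0.05)/ln(1 − p) independent clones, roughly 3,000 at one per thousand. Siblings from a shared integrant would be worse still.

The useful move is to change those frequencies before spending barcodes. Plasmid-borne recombinase can erase the wild-type preference, possibly through higher expression, though that explanation is unproven. Here is my order of work.

1. I verify a single markerless knockout, whatever its arrangement.
2. I put the recombinase gene and a functional promoter on a replicating shuttle vector, so that it can be lost later, then mate it in and maintain selection.
3. I compare this population with the knockout and wild type by orientation PCR and spanning reads. The approach has little testing beyond one species, so I wait until each switch is common in both directions, extending growth or changing expression as needed.
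4. I grow several lineages through antibiotic-free transfers, then plate and patch until I have enough sensitive colonies. Each should now be fixed in the state it held when the enzyme ran out.
5. I barcode a first batch and size the remainder from its rarest class. Even eight equal classes would need 23 clones for 95% odds on any given one, and I expect unequal classes.
6. I restreak and bank independent isolates of each arrangement. Allelic exchange is my fallback for missing classes or a plasmid that will not leave.
7. I confirm absence of the vector and intact gene by PCR, then resequence after passage to count inverted repeats and exclude flipping by another enzyme.

Before anyone borrows these for physiology, I will measure all three transcripts in each strain and check for clumping, which distorts optical density.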